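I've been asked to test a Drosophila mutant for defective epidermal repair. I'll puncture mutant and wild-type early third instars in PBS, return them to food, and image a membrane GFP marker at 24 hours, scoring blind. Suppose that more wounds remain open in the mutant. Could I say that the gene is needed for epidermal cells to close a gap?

Only if the gaps are comparable. A hole in a pressurized wall can fill with material pushed from behind, and then failure to close says little about the wall itself. Larvae punctured in PBS regularly push out gut and fat body. If the mutant happened to do so more often, obstructed wounds could pass for a repair defect, even with identical technique.

I'll therefore wound under mineral oil, which in practice keeps organs inside, for reasons still unknown. Both genotypes will go into 50 µL on a parafilm stack, be punctured on the side of abdominal segment 7 or 8, and remain in the oil on ice for ten minutes. Then I'll record protrusions by genotype, discard those animals, and put the others on fresh food.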